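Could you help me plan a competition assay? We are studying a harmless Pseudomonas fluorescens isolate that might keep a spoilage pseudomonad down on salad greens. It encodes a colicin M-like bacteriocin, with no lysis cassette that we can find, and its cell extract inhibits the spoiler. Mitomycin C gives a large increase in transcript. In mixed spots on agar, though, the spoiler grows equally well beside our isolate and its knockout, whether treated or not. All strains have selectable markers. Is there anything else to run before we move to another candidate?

Matching counts like yours can arise when cells make a bacteriocin but keep it inside. Preparing an extract breaks them open, whereas switching on transcription need not. With syringacin M, drying frees the protein, probably from dying producers, and the competitor falls behind during regrowth. I would try that sequence before dropping your isolate.

First, establish the mixtures. Bring washed overnight cultures to OD600 0.01, and mix the spoiler in equal parts with your isolate and, separately, with the knockout. Put 5 µL on 6 mm filter discs on King's B topped with 0.5% agar containing 1 mM CaCl₂. Give them 16 hours at 28°C.

Next, dry the partners together. Lift the discs into an empty, uncovered dish and seal it in a box with saturated MgCl₂, which holds about 33% humidity. Leave it for 4 hours at room temperature. Keep some discs of each mixture moist throughout.

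Then let the survivors recover on fresh calcium overlay plates at 28°C until 48 hours from spotting. Do not rinse the discs, as that could remove the freed protein.

Count both partners selectively at the end, and use extra discs for counts on either side of drying. Aim to lose about 99% of producers, altering the drying time if you are far off. Make sure the isolate and knockout rebound alike.

Your score is log10(spoiler CFU with knockout / spoiler CFU with isolate). Look for a positive score in dried, regrown mixtures and about zero in moist ones. The dried knockout mixture is essential, because drying also kills the spoiler directly.

I am extrapolating from a single pair of strains in another species, and other induction regimens might work. If the score stays at zero, tag the bacteriocin and immunoblot cell-free washes from dried and moist discs. More transcript measurements cannot tell you whether it escaped.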